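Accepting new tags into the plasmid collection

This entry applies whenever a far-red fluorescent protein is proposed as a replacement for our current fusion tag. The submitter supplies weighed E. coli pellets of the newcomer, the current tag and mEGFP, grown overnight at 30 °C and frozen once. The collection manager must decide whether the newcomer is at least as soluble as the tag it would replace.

1. Rock cells in B-PER (4 mL/g) for 15 minutes at room temperature. Do not sonicate, because that can disperse bright aggregates and make them look soluble.
2. Spin above 20,000 × g for 10 minutes to sediment insoluble material.
3. Resuspend pellets to the supernatant volume so readings are comparable.
4. Compare background-subtracted fluorescence as supernatant/(supernatant + pellet). Confirm that mEGFP extracts well, since unbroken cells also pellet.
5. Lyse a few split cultures by both detergent and sonication to check the bias, because findings vary between labs.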